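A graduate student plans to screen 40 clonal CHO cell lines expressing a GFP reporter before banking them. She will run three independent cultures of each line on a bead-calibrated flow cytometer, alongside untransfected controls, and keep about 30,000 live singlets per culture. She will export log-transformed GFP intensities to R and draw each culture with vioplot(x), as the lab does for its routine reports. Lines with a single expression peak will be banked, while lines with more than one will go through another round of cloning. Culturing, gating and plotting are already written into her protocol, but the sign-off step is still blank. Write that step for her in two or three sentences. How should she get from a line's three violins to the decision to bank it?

The outline of a violin depends on both the cells and the smoothing applied to them. Calling vioplot(x) leaves that smoothing to an automatic rule suited to a single bell-shaped distribution. A mixed line has a larger overall spread, which invites more smoothing, so two neighbouring populations risk being drawn as one broad body. The box drawn inside cannot help, since a median and quartiles do not count peaks.

It is tempting to think that 30,000 cells and three cultures protect against this. They do make sampling noise small, and they expose a culture that behaved oddly. But all three violins pass through the same smoother, so they can agree perfectly while concealing the same dip. Notice that the error runs in the costly direction, because merged peaks send a mixed line into the bank.

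Now consider a line in which a few percent of cells have silenced GFP. The violin's width is scaled to its main peak, so those cells may appear only as a thin tail. If baseline subtraction has left some at zero or below, taking logarithms makes them unplottable, and they may be discarded altogether. The untransfected control shows where to look for them.

Could a second peak be false? Doublets would look about twice as bright, and dead cells can lose GFP, but her live singlet gate largely removes both. Bead calibration takes care of drift between runs. A reproducible second lobe is therefore good evidence of a mixture, whereas a single lobe is weaker evidence of uniformity. How much the default will hide in her lines is uncertain, but she has ample events to look directly with a histogram, so we can confidently rest the decision there.

Her step should read as follows. "Do not sign off from the default violins alone, but plot all live singlets from each culture as a histogram of about 100 bins on a common biexponential axis, overlaid with the untransfected control. Bank a line only if all three histograms show one GFP-positive peak, with no distinct shoulder or separate dim or negative population. Reclone it if such a feature appears in at least two cultures, and repeat the measurement if it appears in only one."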